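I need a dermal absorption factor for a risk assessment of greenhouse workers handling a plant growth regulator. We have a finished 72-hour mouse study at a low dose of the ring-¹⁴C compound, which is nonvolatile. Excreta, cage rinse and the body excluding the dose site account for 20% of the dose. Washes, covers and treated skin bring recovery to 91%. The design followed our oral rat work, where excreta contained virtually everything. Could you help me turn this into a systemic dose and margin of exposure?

Systemic dose is skin exposure × absorbed fraction ÷ body weight, and the margin is the systemic point of departure divided by that dose. Your 20% is only a lower bound, however, because expired air was not collected. Using it could overstate the workers' margin.

Mice can convert a ring label to CO₂ when rats hardly do. At low dermal doses, something like a quarter of absorbed label can leave this way. Your missing 9% is nearly half your measured absorption, so 91% recovery offers little reassurance.

1. Mark the current margin as provisional and possibly too high.
2. Repeat the same dose and duration with mice housed singly in sealed, flow-through glass chambers, with dose sites covered.
3. Pass outgoing air through two isopropanol traps, then two 1 N NaOH traps, all on ice. Change them at 4, 8, 12 and 24 hours, then daily.
4. Add trapped CO₂ and exhaled volatiles to the absorbed sum, list treated skin separately, and recalculate the margin.

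The quarter rests on thin evidence and is no correction factor. Do not cap the loss with oral mouse data or assign the whole gap to CO₂.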